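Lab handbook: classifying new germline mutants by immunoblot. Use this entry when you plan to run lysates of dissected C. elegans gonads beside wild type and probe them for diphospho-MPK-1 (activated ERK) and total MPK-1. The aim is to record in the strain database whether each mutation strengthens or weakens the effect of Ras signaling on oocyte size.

1. Leave the classification open after blotting. Extra phospho-ERK can accompany suppression of Ras, as in rskn-1 mutants. RSKN-1 may both restrain MPK-1 phosphorylation and help the pathway act on oocytes.
2. Stain gonads, scoring early pachytene, midpachytene, loop and proximal oocytes separately. Lysates erase position, and rskn-1 loss adds loop signal while leaving early pachytene and oocyte size normal.
3. Cross the mutation into let-60(ga89ts), an activated Ras, and mpk-1(ga111ts), a weak ERK. This step matters most. Despite its extra signal, rskn-1 loss suppresses the small oocytes of the former at 25 °C and enlarges those of the latter at 20 °C.
4. Measure oocytes in singles and doubles at 20 °C and 24 hours after moving mid-L4s to 25 °C. Either temperature alone would miss one of those interactions.
5. Do not use lip-1 as a standard for high or low signaling, since labs disagree about its effect.
6. Check a substrate, such as HTP-1 S325, before writing "altered kinase activity."

Where blot and crosses conflict, enter the oocyte classification given by the crosses.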